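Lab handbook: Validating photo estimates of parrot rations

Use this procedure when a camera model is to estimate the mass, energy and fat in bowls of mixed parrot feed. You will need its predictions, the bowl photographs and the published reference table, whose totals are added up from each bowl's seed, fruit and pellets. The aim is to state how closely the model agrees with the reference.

Reference totals come from recorded ingredient weights, so one overstated weight carries into the nutrients. In the human-food benchmark Nutrition5k, such errors in under 1% of test dishes widen mass, energy and fat agreement limits up to tenfold. Check whether your feed table has any.

1. Inspect extreme totals, ingredient weights and ingredient sums, because plausible totals can conceal errors.
2. Correct gross errors from photographs, with predictions hidden, because a badly predicted bowl may simply be difficult.
3. Recompute all totals, since they share those weights.
4. Report original and corrected scores, counting changed bowls, to preserve comparability.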